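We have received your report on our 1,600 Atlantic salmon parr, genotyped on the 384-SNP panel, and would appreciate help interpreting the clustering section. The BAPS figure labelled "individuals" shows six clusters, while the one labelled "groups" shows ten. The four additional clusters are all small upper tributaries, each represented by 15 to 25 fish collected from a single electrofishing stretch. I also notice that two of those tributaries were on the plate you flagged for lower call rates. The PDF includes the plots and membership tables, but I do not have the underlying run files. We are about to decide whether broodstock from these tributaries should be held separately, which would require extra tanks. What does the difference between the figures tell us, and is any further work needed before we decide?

The figures alone do not justify extra tanks. The likeliest explanation is that the four extra clusters reflect families, since parr from one stretch are often siblings. The "individuals" analysis assigns each fish separately, whereas "groups" assigns whole samples. Pooling detects subtler differences, but can make a few families look like a distinct population.

Real tributary differences are also plausible, especially above barriers. With 1,600 fish, the individual search can miss small clusters if its maximum cluster setting makes the starting division too coarse. A plate effect is less likely and could directly explain only two of the four.

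Before deciding, please have us do four checks, which need neither new samples nor run files from you. We would first compare the two analyses' scores (log marginal likelihoods) on identical data. If "individuals" scores lower, that search missed a better solution, and we would raise its maximum, into the hundreds if needed, until it matches or beats "groups" and stops improving. We would then identify siblings in COLONY, repeat both analyses with one or two fish per full-sib family, and rerun without poorly called fish and SNPs. Because smaller samples alone can erase a cluster, we would also compare with removing the same number of fish at random.

If the clusters vanish specifically when siblings are removed, these data give no reason for separate holding. If they depend on the poor calls, those fish should be regenotyped. If they persist, or too few families remain, sample 30 to 50 fish per tributary across several stretches and another year class. Differences that recur would support separate tanks.

Should you need to collect broodstock sooner, PIT tag them, share tanks and cross within tributaries, which keeps both options open.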